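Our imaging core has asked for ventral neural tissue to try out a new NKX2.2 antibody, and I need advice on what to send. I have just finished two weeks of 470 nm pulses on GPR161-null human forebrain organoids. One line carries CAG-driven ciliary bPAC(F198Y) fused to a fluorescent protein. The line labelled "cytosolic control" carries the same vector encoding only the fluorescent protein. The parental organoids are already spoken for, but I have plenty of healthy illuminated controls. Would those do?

Those controls are a good choice. An illuminated cytosolic line would be a doubtful source if it strongly expressed bPAC, since weeks of cAMP production can dorsalise GPR161-null organoids even from outside the cilium. Your control vector encodes only a fluorescent protein. It adds no cyclase for the light to activate, so expect these organoids to remain ventralised like their parent.

Pick several intact control organoids, then fix and section them by your normal protocol. Stain one section from each with an established NKX2.2 antibody to locate positive regions, since patterning varies within and between organoids. Send the neighbouring sections so that the core can compare the new antibody on nearly the same tissue.

Tell them which fluorescent protein is present, so they can choose a separate detection channel, and include a spare section for staining without primary antibody. They should look for nuclear signal in the regions that your established antibody marks. If you can spare an illuminated ciliary organoid, it should offer a useful comparison with fewer positive cells.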